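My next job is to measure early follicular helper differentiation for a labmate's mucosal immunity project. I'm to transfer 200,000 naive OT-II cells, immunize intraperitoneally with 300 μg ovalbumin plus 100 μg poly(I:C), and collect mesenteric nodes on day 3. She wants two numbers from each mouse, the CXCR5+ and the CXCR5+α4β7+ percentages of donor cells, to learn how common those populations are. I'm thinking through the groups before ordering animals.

A hasty day 3 figure for total α4β7+ cells would credit the immunization with some of the transfer's effect, since 200,000 cells give a higher fraction than 5,000. That readout would need a same-day low-dose group.

She wants CXCR5+ and CXCR5+α4β7+ frequencies, though, and neither shows detectable dependence on cell dose in these nodes on day 3 or day 5. The standard transfer suits both. I'll order mice for the 200,000-cell group only and report the two mean frequencies with their confidence intervals.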